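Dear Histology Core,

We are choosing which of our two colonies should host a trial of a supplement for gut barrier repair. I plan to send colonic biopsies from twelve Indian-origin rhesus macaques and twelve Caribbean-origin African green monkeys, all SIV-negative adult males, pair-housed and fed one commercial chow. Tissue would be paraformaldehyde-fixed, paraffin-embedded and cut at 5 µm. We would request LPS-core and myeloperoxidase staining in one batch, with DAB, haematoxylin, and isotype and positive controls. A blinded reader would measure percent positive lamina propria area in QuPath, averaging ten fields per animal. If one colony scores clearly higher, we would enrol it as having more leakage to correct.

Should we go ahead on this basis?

For an LPS molecule to appear in one of these sections, it must be made in the lumen, cross the epithelium, remain uncleared until fixation and carry a core the antibody recognises. Only the crossing reflects leakage. Common core antibodies favour enterobacterial LPS, and shared chow does not give two species the same flora. Their macrophages may also retain and degrade it at different rates, so equally tight barriers could stain quite differently.

Myeloperoxidase does not settle the matter. Its stained area depends on neutrophil recruitment, lifespan, enzyme content and antibody binding, any of which may differ between rhesus macaques and African green monkeys. Positive controls show that staining works, but do not put both species on one scale. Because colony and species coincide completely, a higher score could simply be normal for that animal. Nothing stated establishes that either group has an injury for the supplement to repair.

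The handling risks are weaker. Forceps can smear luminal material onto cut edges, but this is usually distinguishable from staining within intact lamina propria. The minutes before fixation allow little neutrophil recruitment. Endogenous peroxidase and brown macrophage pigment could mimic a positive result, but the isotype sections should expose both, and a single batch removes variation between runs.

I would not choose the colony on these scores alone, because of the risk of treating a normal species difference as barrier damage. I am fairly confident that the design cannot separate the two, although a real defect may exist. Keep the staining, with two changes. Judge each colony against healthy reference tissue from its own species, processed alongside it. Then confirm any elevation with a direct measure of colonic permeability, such as tracer flux across fresh biopsies compared with healthy animals of that species, before enrolling. It is possible that neither colony will qualify.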